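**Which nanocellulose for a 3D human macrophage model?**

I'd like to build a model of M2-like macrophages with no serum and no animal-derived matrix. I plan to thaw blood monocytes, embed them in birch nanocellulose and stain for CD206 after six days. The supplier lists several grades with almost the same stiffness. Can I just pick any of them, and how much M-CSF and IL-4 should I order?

**Best answer:** Pick the phosphorylated grade, and you may only need cytokines for controls. That gel induces CD206 by itself in roughly 80% of cells, similar to M-CSF plus IL-4 on plastic. Matching stiffness doesn't make grades equivalent. Expect something like 40% with carboxylate and 25% with sulfate, though those gaps are loose, and a plastic-like 20% with unmodified gel.

A workable start is autoclaved 0.5% gel with about 0.84 mmol/g phosphate. Mix it 19:1 with 10× PBS, then 20:1 with concentrated CD14-selected cells, reaching 2 million per mL. Plate 40–50 µL, fill to 200 µL with serum-free MammoCult containing 4 µg/mL heparin, and add 100 µL on day three. Heparin is usually animal-derived, but I can't promise the effect without it.

For about three donors, also run plastic with and without cytokines (50 ng/mL M-CSF, then 20 ng/mL IL-4 on day three). Release the gel cultures with cellulase on day six and compare within donors.

Keep cytokines if you need conventional M2a cells. Otherwise, adopt your lot if it gives enough live cells, well above untreated plastic for CD206 and close to the cytokine control.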